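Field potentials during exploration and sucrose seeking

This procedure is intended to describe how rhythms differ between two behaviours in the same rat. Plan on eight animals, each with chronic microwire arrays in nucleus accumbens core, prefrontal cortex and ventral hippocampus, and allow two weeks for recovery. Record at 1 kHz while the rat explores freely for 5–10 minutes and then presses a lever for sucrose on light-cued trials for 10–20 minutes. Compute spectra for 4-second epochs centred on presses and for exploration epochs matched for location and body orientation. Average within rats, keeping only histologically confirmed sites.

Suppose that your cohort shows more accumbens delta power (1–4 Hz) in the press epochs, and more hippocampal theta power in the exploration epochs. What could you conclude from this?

I'll start with the scales. Four seconds gives 0.25 Hz resolution and holds 4–16 delta cycles or about 30 theta cycles, so both bands are measurable, and 1 kHz sampling is ample.

Could moving to the lever create slow electrical artifacts? Roughly, a 200 µV deflection lasting a quarter of a second adds 2,500 µV² across an epoch, against 10,000 µV² for a 100 µV RMS background. That could matter, but it would have to recur on many presses across rats. Healed, anchored arrays are usually stable, and exploration also involves walking, rearing and cable movement. I therefore think artifact is an unlikely main explanation, though I'd look for simultaneous deflections across all three regions. Subtracting the event-locked averages would also help separate cue or press potentials from sustained delta.

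I also notice that matching location and orientation doesn't match speed. An exploring rat may cover roughly 10–30 cm per second, while a pressing rat is nearly stationary. Since theta grows with locomotion, this could explain much of the hippocampal difference. But locomotion is part of what distinguishes these behaviours, so it limits the explanation without spoiling the intended description.

I would conclude that, in these rats and at comparable positions, cued sucrose pressing is accompanied by more delta power at accumbens sites, and exploration by more hippocampal theta. That description stands. It doesn't establish that the delta is generated locally, encodes reward or drives pressing.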